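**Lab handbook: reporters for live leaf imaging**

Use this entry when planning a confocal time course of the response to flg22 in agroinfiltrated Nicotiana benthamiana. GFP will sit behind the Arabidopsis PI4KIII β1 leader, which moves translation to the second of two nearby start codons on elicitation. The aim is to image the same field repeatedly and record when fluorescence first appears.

Most people would just shift the first start out of frame, but those leaves fluoresce before treatment, obscuring the onset. Ribosomes likely overrun that start.

1. Clone all 576 leader nucleotides, because the final 86 alone cannot switch.
2. Give the first start a strong Kozak context, and insert five histidine codons plus one frameshifting thymine between the starts. Together these remove visible resting GFP, whereas context or spacing alone leaves some.
3. Begin GFP at the second start, so that flg22 induces it.

Use this combined construct for imaging, alongside mock-treated leaves.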